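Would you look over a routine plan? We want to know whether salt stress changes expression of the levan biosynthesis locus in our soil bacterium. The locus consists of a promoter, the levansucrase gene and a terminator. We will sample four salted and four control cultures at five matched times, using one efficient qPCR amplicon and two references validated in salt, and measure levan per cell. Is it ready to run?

Whenever a single amplicon represents a biosynthetic locus, I ask what else it is being taken to report. In an operon with several genes, stress can push some transcripts down and others up, so the one you happen to measure can misrepresent the pathway.

For that to happen, there must be other genes in the locus to disagree with it. Yours contains just one, and levansucrase makes levan directly from sucrose. Your assay thus covers every gene that you are asking about.

Go ahead as written. Normalize to the mean Cq of the two references, compare salted with control cultures at each time, and plot the log2 fold changes and their confidence intervals next to the levan measurements. One amplicon is enough.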